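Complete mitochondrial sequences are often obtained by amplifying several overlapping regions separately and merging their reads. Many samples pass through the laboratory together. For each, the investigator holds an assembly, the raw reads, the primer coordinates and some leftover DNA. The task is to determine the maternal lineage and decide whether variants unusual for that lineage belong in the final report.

A quick report could attach real variants to another individual's genome and name the wrong haplogroup, even after those variants had been reproduced. The way the data arise shows how to prevent this.

**Inheritance supplies the expectation.** Without recombination, a genome should follow one lineage, apart from private mutations. So list its differences from the reference, find the best lineage, and record both unexpected variants and absent markers.

**Handling supplies the alternative.** Mix-ups move whole fragments. So seek a second lineage, including among neighboring samples, that explains the discrepancies and takes over at fragment boundaries.

**Mutation rates supply the weights.** Rare changes seldom coincide by chance. Assign 3 to coding transversions and indels, 2 to ordinary coding transitions, 1 to coding hotspots and ordinary control-region changes, 0.5 to control-region hotspots, and 0 to unstable control-region repeat lengths. Omitting private variants, calculate:

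S = min(weighted conflicts with lineage 1, weighted conflicts with lineage 2).

Reaching 3 warrants investigation, and reaching 6 strongly suggests a mosaic. Support for these thresholds is limited, so confirm by retesting. Exchanges involving short fragments, close relatives or poorly described lineages can score low.

**The decisive point is that disagreement cannot show which side is foreign.** The minority usually is, but it may instead be the only authentic part. Since old products preserve swaps, both sides need new amplification from the original extract. Sequence the complete odd fragment with its overlaps, and diagnostic sites in at least one majority fragment, or in all if DNA is ample.

**Independent classification then settles the action.** An odd fragment that joins the reconfirmed majority is replaced entirely. A stable odd fragment with a changed majority requires complete resequencing. Two reproducible sides fitting one lineage justify accepting private variants. Two persistent lineages require investigation of contamination or nuclear copies.

**Finally, foreign fragments have a source.** After verifying expected markers and raw-read agreement in overlaps, seek the donor, including near-identical genomes in the batch, and examine it for the reverse exchange.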